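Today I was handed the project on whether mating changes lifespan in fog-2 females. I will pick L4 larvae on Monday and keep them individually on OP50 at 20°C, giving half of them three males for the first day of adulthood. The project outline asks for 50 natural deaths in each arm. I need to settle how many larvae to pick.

Each natural death comes from a worm that escaped every earlier mishap, and here probably only 40–45% will. My virgins should rarely desiccate on the wall, but over half may burst at the vulva. Mating all but stops that, only to kill about half through internal hatching, despite lasting just 24 hours. A few spares therefore won't do. I need 50 / 0.40 = 125 per arm, with more to cover unsuccessful pairings. Since other labs' findings disagree, I'll check this by following a preliminary batch for life, noting why each animal drops out.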